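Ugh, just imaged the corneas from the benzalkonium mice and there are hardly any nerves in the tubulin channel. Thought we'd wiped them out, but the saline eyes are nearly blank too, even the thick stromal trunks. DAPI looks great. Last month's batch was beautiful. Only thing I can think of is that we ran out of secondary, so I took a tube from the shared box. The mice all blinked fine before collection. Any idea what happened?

The borrowed secondary is my bet. Blank stromal trunks in saline mice that blinked normally point to failed staining, and DAPI doesn't depend on antibodies.

1. Check that the tube matches your primary's host and isotype. TUJ1 is mouse IgG2a, so anti-IgG1 would miss it.
2. Check the fluorophore, since your nerves may be sitting in another channel.
3. If both match, the tube may have gone off. Image one of last month's slides to rule out the microscope.

The corneas are probably salvageable. Unmount a saline one, wash well, and restain with a trusted secondary at about 1:500 overnight at 4°C. If nerves appear, treat the rest identically. If not, repeat with fresh primary and 0.3% Triton. Keep the others dark and cold meanwhile.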